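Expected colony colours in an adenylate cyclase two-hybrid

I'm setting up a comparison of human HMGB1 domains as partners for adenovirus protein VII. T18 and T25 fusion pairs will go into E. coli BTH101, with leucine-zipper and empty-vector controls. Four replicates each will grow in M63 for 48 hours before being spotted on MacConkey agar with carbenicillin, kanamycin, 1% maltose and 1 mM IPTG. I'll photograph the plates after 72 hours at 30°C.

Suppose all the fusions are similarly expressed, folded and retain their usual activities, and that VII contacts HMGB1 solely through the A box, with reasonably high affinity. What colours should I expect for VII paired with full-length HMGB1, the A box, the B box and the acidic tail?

Red colour here reports acid from maltose fermentation, which requires cAMP from reunited T18 and T25. Without an interaction, I would expect pale growth.

Since VII and both HMG boxes bind DNA, I wonder whether the chromosome could bridge them. That would require many fusion pairs to sit close enough, and in the right orientation, to rebuild the enzyme. Nonspecific binding scattered across the nucleoid should do this much less efficiently than direct contact. The B box also provides a useful check, because it binds DNA but, by your assumption, not VII.

Could a real signal be hidden? VII condenses DNA and might slow growth or transcription, but it would have to largely prevent maltose utilisation to erase a reasonably strong interaction. With cAMP amplification and 72 hours to develop, smaller spots seem likelier than false negatives, and VII with an empty partner would reveal that burden.

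I expect red colonies for VII with full-length HMGB1 and with the A box, and white or pale colonies with the B box and the acidic tail. The leucine zipper should be red and the empty vectors pale, although the positives need not match in intensity.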